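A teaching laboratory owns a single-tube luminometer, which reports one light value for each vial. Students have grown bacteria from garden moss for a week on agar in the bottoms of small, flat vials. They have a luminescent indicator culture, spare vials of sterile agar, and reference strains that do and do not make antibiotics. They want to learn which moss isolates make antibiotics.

Most people would first pour on indicator in agar. Why might that fail?

Poorly diffusing antibiotics can leave survivors shining around the wall. The luminometer counts their light, concealing the producer.

What should the students do instead?

They should add the indicator in broth and read after 24 to 48 hours. Vials are an untested format, so the reference strains must sort correctly.

Which readings count as hits?

Only those no higher than the mean of indicator-free blanks plus four standard deviations count, since competing nonproducers can also reduce the light.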